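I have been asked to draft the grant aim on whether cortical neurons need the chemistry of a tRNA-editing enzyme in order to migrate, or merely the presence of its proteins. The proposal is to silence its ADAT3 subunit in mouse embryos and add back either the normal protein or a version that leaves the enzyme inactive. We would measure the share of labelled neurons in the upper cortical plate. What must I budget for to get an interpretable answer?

The whole aim rests on the normal protein rescuing, and as proposed it won't. Silencing Adat3 leaves roughly a fifth fewer neurons in the upper plate, and resistant ADAT3 by itself does not correct that. My normal and inactive groups would both fail, telling me nothing about catalysis. A reader might even dismiss the hairpin as off-target. Yet ADAT3 together with active ADAT2 restores positioning, so I need an ADAT2 plasmid in the budget even though we never silence that gene.

First, I will put resistant ADAT3 and ADAT2 under neuronal promoters. We will electroporate them with the hairpin at embryonic day 14.5 and collect four days later. Waiting until after birth would risk letting slow neurons catch up.

Second, I will titrate ADAT3 with ADAT2 present. With a DCX promoter, 0.75 µg/µl gives full rescue and 0.5 µg/µl only partial rescue, but our construct needs its own dose series.

Third, I need a non-targeting control and four knockdown groups, receiving empty vector, ADAT3, ADAT2 or both. I will add ADAT2 and the pair without knockdown, to see whether overexpression shifts neurons.

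Fourth, once the pair works, I will swap in the inactive version and leave the rest of the mixture unchanged. I must confirm that it reaches protein levels comparable to wild type and still binds its partner. Otherwise I couldn't attribute a failure to the missing chemistry.

This migration defect comes from lost catalytic activity, so I expect the active pair to rescue and the inactive pair to fail. Should our active pair fall short, I will check dose and expression, then try an independent hairpin before interpreting any mutant.

I am writing the aim as active complex against inactive complex, with ADAT2 included in both groups.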